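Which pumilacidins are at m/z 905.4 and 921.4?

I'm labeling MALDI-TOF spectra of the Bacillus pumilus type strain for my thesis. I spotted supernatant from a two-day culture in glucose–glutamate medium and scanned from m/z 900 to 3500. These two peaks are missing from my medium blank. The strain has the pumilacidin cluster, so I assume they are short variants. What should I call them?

Bacillus supernatants commonly contain bacillibactin, whereas pumilacidins mostly stay with the cells. Your peaks fit bacillibactin's sodium and potassium adducts, and your scan cuts off its protonated ion at 883.4. Rescan from 800 and confirm by fragmentation. Lots of species make it, so it won't verify yours.

More importantly, don't name peaks from the cluster. Type and lab strains can carry those genes without showing the lipopeptide, and yours is a known case.

To find out for your stock, extract the cell surface with 50% acetonitrile plus 0.1% trifluoroacetic acid, treating a known pumilacidin producer identically. Look around 1050–1150 for peaks spaced 14 Da apart. You may well see plantazolicin near 1336.5 without that series. Try LB and tryptic soy as well as your present medium, with harvests from about 8 to 72 hours.

If the producer shows the series, your strain never does in either fraction, and its protein fingerprint matches, write "pumilacidin not detected under the conditions tested." That leaves room for traces. Data cover few strains, so measure other isolates before generalizing.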